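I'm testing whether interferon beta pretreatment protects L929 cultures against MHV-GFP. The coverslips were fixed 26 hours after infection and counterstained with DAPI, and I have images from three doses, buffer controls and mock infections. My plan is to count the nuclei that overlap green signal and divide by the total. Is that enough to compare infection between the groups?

That count can miss the most advanced infection. Fused cells lose GFP as they die, and by 26 hours some may remain as dark clusters of nuclei, probably most often in your buffer controls. This would understate protection.

Find syncytia in the DAPI channel by merging neighbouring nuclei and keeping large clusters. Tune the cutoffs to capture hand-marked syncytia but almost nothing in equally dense mock cultures. Compare syncytium count and area alongside GFP area and total nuclei, and overlay the channels to see how much your original count would miss.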